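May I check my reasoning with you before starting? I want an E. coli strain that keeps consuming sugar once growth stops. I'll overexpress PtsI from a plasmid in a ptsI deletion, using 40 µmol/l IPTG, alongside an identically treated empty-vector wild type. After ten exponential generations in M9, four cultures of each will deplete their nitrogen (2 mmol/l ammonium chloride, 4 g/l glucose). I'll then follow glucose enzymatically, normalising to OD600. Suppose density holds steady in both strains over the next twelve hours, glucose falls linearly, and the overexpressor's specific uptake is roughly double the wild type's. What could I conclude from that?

The obvious reading is that extra PtsI doubles glucose uptake without growth. Could lysis be feeding hidden growth behind that flat OD? Your ammonium supports roughly 0.2 g/l of biomass, and any new cells would need nitrogen from dead ones. Taking starved uptake as roughly 0.5 mmol/g/h, doubling it through growth would mean rebuilding about half the culture in twelve hours. Recycling is incomplete, so that much death should pull the OD down, and yours holds steady while glucose falls linearly. The straightforward reading holds: your overexpressor consumes glucose about twice as fast as wild type during nitrogen-starved growth arrest, for at least twelve hours.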